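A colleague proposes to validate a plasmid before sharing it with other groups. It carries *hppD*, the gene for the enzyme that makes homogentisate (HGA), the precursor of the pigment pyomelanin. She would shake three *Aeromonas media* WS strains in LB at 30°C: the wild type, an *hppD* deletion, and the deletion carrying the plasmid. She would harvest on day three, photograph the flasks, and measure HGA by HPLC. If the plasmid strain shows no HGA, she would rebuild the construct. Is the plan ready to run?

Review: The strains are right, but the harvest comes too late to judge the plasmid. Under these conditions, wild-type WS reaches its HGA maximum at about one day and has no detectable HGA by two, even though its colour deepens until day three. Her positive control would be as blank as the deletion, and she could end up rebuilding a sound construct.

The change that matters most is to take the HPLC samples at 24 hours, around the first appearance of colour. Sampling half a day to either side gives only a weak wild-type signal, so she should time the inoculation to make that hour convenient.

1. At 24 hours, withdraw a portion from each flask and return the flasks to the shaker.
2. Pellet the cells at 16,000 × g for 10 minutes. Mix each mL of supernatant with 100 µL of glacial acetic acid straight away, centrifuge again, and keep it at −20°C.
3. For analysis, thaw the samples, make a threefold dilution in 10 mM acetic acid, and pass it through a 0.45 µm filter.
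4. Load 20 µL on a 4.6 × 250 mm, 5 µm C18 column. Elute at 1 mL/min with 90% 10 mM acetic acid and 10% methanol, and detect at 290 nm.
5. Include pure HGA and a sample spiked with HGA before preparation, so that a blank trace can be told apart from poor recovery. If negative-ion mass spectrometry is available, confirm the peak at m/z 167.
6. Photograph the flasks on day three as planned, since final colour does not depend on catching the precursor.

In WS, deleting *hppD* removes both HGA and colour, and restoring the gene returns both. She should release the plasmid if it restores HGA at 24 hours and colour on day three, with the deletion strain lacking both.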